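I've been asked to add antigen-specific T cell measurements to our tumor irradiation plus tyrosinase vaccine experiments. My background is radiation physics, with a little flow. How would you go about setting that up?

I'd start with peptide restimulation and intracellular IFN-γ staining, which builds on your flow experience and works without knowing the exact epitope. Assuming these are mice, order an overlapping peptide pool covering the vaccine's tyrosinase sequence (15-mers overlapping by 11), or use the vaccine peptide itself.

Practice on spleens from three vaccinated and three naive mice, 7 to 10 days after boosting, ideally alongside an immunology colleague:

- Plate 1 to 2 million cells per well with each peptide at 1 to 2 µg/mL. Include a matched DMSO well for background and PMA/ionomycin as a positive control.
- Incubate for 5 to 6 hours at 37°C, adding brefeldin A after the first hour.
- Stain with a fixable viability dye, Fc block, CD45, CD3, CD4 and CD8, then fix, permeabilize and stain for IFN-γ and TNF.
- Aim to collect 50,000 CD8 cells, and subtract each mouse's background.

Tyrosinase is a self antigen, so responses well below 1% are plausible. If they sit near background, switch to IFN-γ ELISpot, which is more sensitive, using 200,000 to 400,000 splenocytes per well overnight. Tetramers let you count and phenotype cells without stimulation, but need a defined epitope and matching MHC allele. The common HLA-A2 tyrosinase reagent won't work in ordinary mice. In tumors, tetramers may miss self-reactive cells that still respond to peptide, so if you use both assays, report them side by side without treating either as the total.

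Once spleens work, add draining nodes and tumors. Digest tumors for about 30 minutes at 37°C in 1 mg/mL collagenase IV with 0.1 mg/mL DNase I. Compare untreated, radiation, vaccine and combination groups, starting with six to eight mice each, harvested together about a week after treatment ends.

Weigh the tumors and add counting beads so you can report cells per gram, because radiation kills lymphocytes and percentages alone can mislead. Your dosimetry skills will help too: estimate the dose to the draining node and spare it if possible, since irradiating it can blunt the response you're measuring.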